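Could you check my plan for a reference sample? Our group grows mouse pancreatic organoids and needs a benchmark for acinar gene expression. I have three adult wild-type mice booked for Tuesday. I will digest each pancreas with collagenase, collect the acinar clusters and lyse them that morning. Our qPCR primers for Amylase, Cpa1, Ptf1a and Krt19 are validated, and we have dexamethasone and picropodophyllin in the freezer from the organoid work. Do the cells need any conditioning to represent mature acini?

A benchmark made by hastily copying an organoid treatment would describe drug-exposed cells, and it could understate normal Ptf1a, which dexamethasone lowers in fresh acini.

Drug scheduling matters when acinar cells have been expanded into duct-like organoids and must regain their identity. Those cultures get 10 µM dexamethasone and 0.2 µM picropodophyllin for days 0–4, followed by four days without either, because the drugs start recovery but later hold back enzyme expression. Your cells will be lysed on the morning of isolation. They never pass through that duct-like state, so go ahead with an ordinary untreated preparation.

1. Keep the digestion short and gentle, and check viability.
2. Lyse the washed clusters promptly in a guanidinium reagent, since pancreas is rich in RNase.
3. Check RNA integrity before reverse transcription.
4. Measure your four targets and a stable reference gene, keeping each mouse separate.
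5. Calculate ΔCt as target Ct minus reference Ct.

You can then express any organoid sample relative to this benchmark as 2^(mean ΔCt of acini − ΔCt of organoids).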